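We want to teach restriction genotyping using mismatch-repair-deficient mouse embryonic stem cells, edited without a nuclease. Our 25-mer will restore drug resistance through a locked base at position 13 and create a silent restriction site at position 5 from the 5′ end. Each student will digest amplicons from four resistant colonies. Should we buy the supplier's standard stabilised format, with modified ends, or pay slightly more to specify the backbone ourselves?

Best answer: You are using one change as a visible stand-in for another, some distance along the same strand. A stand-in works only while the two remain attached. If the strand can be broken between them, making its extremities durable won't keep them together.

In these cells, the outer six to eight bases of the 5′ arm are usually lost, probably to an endonuclease acting after annealing. Your restriction site would go with them, while resistance survives. With protection at the 5′ end alone, expect something like one colony in ten to digest. Most students would see four uncut samples and might conclude that their correctly repaired colonies were never edited.

Specify the backbone yourself, and ask for exactly three phosphorothioate linkages, joining bases 5 to 6, 6 to 7 and 7 to 8. The outer change is rescued best when that run starts immediately on its 3′ side. Keep base 5 as normal DNA, and check the numbering on the quotation, since a run from 8 to 11 delivers the change only about half the time.

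With the adjacent run, around nine in ten is a reasonable hope, but it rests on one reporter locus. Before term, try it against an unprotected oligo, count the colonies, and digest a sample from each to confirm that four per student will suffice.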